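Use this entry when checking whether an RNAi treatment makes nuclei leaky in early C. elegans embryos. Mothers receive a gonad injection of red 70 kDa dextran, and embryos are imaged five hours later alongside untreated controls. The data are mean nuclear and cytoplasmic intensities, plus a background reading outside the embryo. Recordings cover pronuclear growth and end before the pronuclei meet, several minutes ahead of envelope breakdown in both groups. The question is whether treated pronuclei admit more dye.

Dextran accumulates in the spindle region after nuclear envelope breakdown, which makes polyethylene glycol the better starting reference for spindle enrichment. These recordings end before breakdown and test only exclusion, so dextran remains appropriate.

1. Subtract background from both intensities, because an offset distorts their ratio.
2. Divide nuclear by cytoplasmic intensity, because injected amounts vary between worms.
3. Compare treated embryos with controls at the same stage, because healthy pronuclei show how dark an excluding nucleus looks on your microscope.
4. Read a higher ratio as increased permeability, because intact envelopes keep this dextran out.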